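Glance at a faint diffraction line from motor-coated microtubules, and you might declare that few motors are attached. But that line requires regular spacing as well as attachment. A mutant that holds on while wobbling can coat the filament and barely register, although spinning the filaments down brings the motors with them.

Coral toxicologists face something similar. Fragments exposed to the solvent dimethylformamide can keep their colour and photosynthesize normally while, for unknown reasons, expelling their digestive threads. Score only bleaching and you miss the stress. Both tests demand one particular consequence that the real event needn't have.

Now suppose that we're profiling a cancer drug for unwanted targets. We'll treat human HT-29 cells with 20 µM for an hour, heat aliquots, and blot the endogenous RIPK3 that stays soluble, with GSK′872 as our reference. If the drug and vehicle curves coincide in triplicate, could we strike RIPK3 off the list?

Binding here corresponds to motor attachment or coral stress, and added heat stability to the diffraction line or the bleaching. If the first occurs without the second, we'll clear the drug wrongly.

Analogy only raises that possibility, but for RIPK3 it is known. GSK′872 binds and inhibits the purified kinase, yet its cellular curve overlaps vehicle. Nobody knows why. With no working positive control, we could conclude nothing.

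Instead, run a dye-based thermal shift on recombinant human RIPK3 kinase domain, titrating the drug threefold down from 30 µM beside 30 µM GSK′872. Confirm with a kinase assay. Call the domain an unlikely target only if GSK′872 responds in both and the drug in neither.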